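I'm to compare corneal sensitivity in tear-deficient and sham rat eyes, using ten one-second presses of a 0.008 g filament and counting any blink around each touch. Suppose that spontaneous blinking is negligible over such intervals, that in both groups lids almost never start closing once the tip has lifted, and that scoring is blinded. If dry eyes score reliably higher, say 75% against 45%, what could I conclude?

An any-blink count could merge two phases of a response, and totals mislead when their parts behave differently. I'm reminded of biofilm assays, where dissolving all the stain in a well lets a heavy surface ring hide growth on the bottom.

The corneal version arises a week after lacrimal gland removal, when pressure blinks can fall while frequent release blinks push the total above sham. But that takes a substantial number of release blinks, and here there are almost none in either group. My total is effectively the pressure score already.

I'll use the ordinary count, and read that result as greater responsiveness to this filament in the dry eyes.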